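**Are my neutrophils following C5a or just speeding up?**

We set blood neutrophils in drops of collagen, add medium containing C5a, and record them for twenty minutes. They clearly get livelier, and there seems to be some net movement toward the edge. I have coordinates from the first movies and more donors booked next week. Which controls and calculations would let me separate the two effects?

Most people would mix equal C5a into the gel and medium, call that gradient-free, and subtract its outward velocity. The trouble is that cells respond to what remains dissolved. Should collagen soak up some attractant, that control will also draw cells outward, and you will subtract part of your signal. Even good outward responses may be only about a fifth of crawling speed, so a small drift matters. For a weak response, you could lose around half.

I would do this instead.

**Set up four kinds of droplet per donor.** Put C5a in the medium for A, nowhere for B, in both compartments for C, and in the gel for D. Film them at one frame interval, with fixed beads to gauge jitter. Very frequent frames exaggerate speed, while infrequent ones overlook turns. Use your first movies to settle on a common window, since outward movement can peak around five minutes and weaken after ten.

**Extract velocity and speed.** Average the frame-to-frame changes in distance from the center and divide by the interval to get v. Do likewise with step lengths to get s. Their ratio, v/s, is the chemotactic index.

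**Use the right reference for each effect.** This matters most. Chemotaxis is v(A) − v(B), provided v(B) is close to zero. Chemokinesis is s(C) − s(B). Calculate confidence intervals over donors. Show v(C) too. If it is positive, v(A) − v(C) errs low, and a null result there leaves chemotaxis possible.

**Challenge the direction.** Cells in D should head inward, although their earlier exposure may change the magnitude. Because B cells hardly crawl, also spin stimulated tracks through random angles about their starts, avoiding the edge. Your measured v should beat that null distribution.

Support for the drift is thin and involves IL-8 and fMLP. Adsorption is only one candidate alongside consumption and edge effects. If C shows no drift in your hands, subtracting it is fine.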